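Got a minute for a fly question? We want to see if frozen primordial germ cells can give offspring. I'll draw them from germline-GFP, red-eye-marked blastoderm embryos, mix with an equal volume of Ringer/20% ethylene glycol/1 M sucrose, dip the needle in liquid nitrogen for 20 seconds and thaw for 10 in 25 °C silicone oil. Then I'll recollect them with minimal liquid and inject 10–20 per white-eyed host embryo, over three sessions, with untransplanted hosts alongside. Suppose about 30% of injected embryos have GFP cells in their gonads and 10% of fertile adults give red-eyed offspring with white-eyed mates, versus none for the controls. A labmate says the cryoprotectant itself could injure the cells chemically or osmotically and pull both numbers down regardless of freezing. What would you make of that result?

Your two markers follow the cells through successive steps. GFP in the gonads shows that donor cells survived and migrated correctly. Red-eyed offspring from white-eyed hosts and mates show that they made working gametes, and the untransplanted hosts support there being no other source of the marker.

Your labmate is right that roughly 10% ethylene glycol and 0.5 M sucrose after mixing could injure some cells. But injury can only lower your yield, and it can't create a red-eyed fly. Every donor cell went through both the cryoprotectant and the liquid nitrogen, so those that gave offspring survived both. Separating the two kinds of damage would matter if you wanted to measure the loss from freezing alone, but you're asking whether frozen cells can give offspring at all.

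I'd take the result as a clear yes. Frozen and thawed primordial germ cells colonised about 30% of injected embryos and gave offspring through 10% of fertile adults, and those are the efficiencies of your whole procedure.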